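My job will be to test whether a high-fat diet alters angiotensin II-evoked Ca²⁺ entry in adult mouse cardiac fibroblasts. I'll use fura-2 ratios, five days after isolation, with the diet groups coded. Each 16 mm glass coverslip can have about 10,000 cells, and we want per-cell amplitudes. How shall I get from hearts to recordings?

Unequal dye loading is the standard worry, but taking ratios largely cancels it.

What I haven't defined is the interval between collection and measurement. Whatever state living tissue settles into then may still be there when I test it. Retinal recordings have this problem: flash responses in darkness can read high after earlier illumination, probably because a suppressive process stays weakened.

My cells' earlier exposure will be to their neighbours. If I spread them for easy outlining, I get 50 cells/mm². Sparse cardiac fibroblasts go myofibroblast-like in about five days, though nobody knows how, with less release and entry that can fall below detection. I could erase a real diet effect.

I therefore want upwards of about 300 cells/mm² locally. I'll pre-plate for 24 hours, put 10,000 cells in a 10 µL bead on dry glass, and allow one to two humidified hours before topping up. I'll check nuclear counts and α-smooth muscle actin in both groups, then take amplitudes from small regions inside cells near the patch's centre.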